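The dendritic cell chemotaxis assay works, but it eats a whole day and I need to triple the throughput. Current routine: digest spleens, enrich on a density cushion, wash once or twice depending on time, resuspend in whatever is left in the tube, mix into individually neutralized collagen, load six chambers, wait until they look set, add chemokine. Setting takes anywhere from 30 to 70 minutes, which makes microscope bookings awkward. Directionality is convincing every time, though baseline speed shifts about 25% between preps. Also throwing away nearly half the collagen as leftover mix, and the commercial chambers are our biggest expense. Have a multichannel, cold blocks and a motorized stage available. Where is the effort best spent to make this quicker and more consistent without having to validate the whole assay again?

Put the effort into one collagen master mix and a fixed cell input. Individual neutralization probably explains the waste and much of the variable setting, and may contribute to the speed shifts.

1. Neutralize one batch on a cold block to pH 7.4, keeping your current collagen concentration and making only 15% extra. Record the NaOH volume for each lot, and load within about 15 minutes.
2. Always wash twice, count, and resuspend in fresh medium to a fixed density and volume. Leftover cushion and wash liquid change the gel and can affect the cells. If your cushion is iodixanol (OptiPrep), remove the supernatant thoroughly, since a few percent can stop collagen setting. Whether traces slow it is uncertain, so if setting still varies, compare the mix with and without cell suspension.
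3. Load 18 chambers from chilled strip tubes, using the multichannel if the port spacing fits. Transfer them to a prewarmed metal block in the incubator, and add chemokine at a fixed time, probably 40 to 45 minutes, established once with spare mix.
4. Image them in one multiposition run, checking that the stage completes the circuit within your current frame interval. If it cannot, run two staggered sets with fresh mix for each.

Keep the commercial chambers for now, because homemade ones change the gradient and would need revalidation. Ask about bulk pricing, and use every channel on each slide.

To check the changes, split two or three preps between the old and new routines and compare setting time, speed and directionality. Then keep a no-chemokine control and a reference condition in every run, since some speed variation is biological.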